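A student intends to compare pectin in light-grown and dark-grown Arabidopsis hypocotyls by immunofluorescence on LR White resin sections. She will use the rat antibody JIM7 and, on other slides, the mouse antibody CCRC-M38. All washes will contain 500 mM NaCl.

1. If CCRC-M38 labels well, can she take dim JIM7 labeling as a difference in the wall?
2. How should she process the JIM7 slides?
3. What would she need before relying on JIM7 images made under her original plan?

1. Treating one good antibody as proof of the buffer is customary but misleading. In Arabidopsis LR White sections, JIM and LM antibodies bind less consistently with 500 mM NaCl washes.

2. She should wash, and dilute the anti-rat secondary, in 10 mM potassium phosphate, pH 7.2, with 100 mM NaCl. This works, though the gain in consistency is uncertain.

3. She should compare both salt levels on known positive tissue, with no-primary controls, on two days. If 100 mM gives stronger or steadier specific signal, she should switch and relabel.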